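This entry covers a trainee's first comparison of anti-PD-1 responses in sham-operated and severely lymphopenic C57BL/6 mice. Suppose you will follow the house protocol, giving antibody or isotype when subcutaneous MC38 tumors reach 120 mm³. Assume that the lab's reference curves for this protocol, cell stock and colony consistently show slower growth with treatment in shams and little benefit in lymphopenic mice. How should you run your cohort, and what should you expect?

Expect shams to benefit more. A redesign is needed when both hosts respond alike, as can happen with just-palpable tumors, or when advanced tumors resist even in controls. The latter calls for chemoradiotherapy first. Here the reference curves show that antibody alone already separates the hosts reproducibly.

1. Confirm that depleted mice have under a fifth of the sham blood T-cell count, because milder depletion could narrow the difference.
2. Keep the usual cell stock, site and 120 mm³ starting size, since those are the conditions known to work here.
3. Randomize each host group to anti-PD-1 or isotype and measure blind, so that each has an unbiased baseline.
4. Check your sham response against the reference curves. Results at this size differ between laboratories, which makes local records the right benchmark.
5. Test the host × treatment × time interaction, because it asks directly whether the drug's effect on growth depends on the host.

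Run the house protocol unchanged, and report the result for anti-PD-1 alone at that starting size.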